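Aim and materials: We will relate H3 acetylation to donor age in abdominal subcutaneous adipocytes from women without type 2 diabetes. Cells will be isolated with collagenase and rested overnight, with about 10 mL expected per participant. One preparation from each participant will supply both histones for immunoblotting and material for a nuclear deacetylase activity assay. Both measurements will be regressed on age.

Sample processing: When histones alone are wanted, homogenizing whole adipocytes in 0.33 M sulfuric acid is preferable, since isolating nuclei first yields only a third to a half as much protein. Our preparation must also provide working nuclear enzymes, which acid would denature or precipitate. We will therefore lyse the cells cold, pellet nuclei through sucrose/NP-40 and divide them. One portion will remain in nondenaturing buffer for the activity assay, and the other will be acid-extracted for histones. Conventional nuclear isolation will be used throughout.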